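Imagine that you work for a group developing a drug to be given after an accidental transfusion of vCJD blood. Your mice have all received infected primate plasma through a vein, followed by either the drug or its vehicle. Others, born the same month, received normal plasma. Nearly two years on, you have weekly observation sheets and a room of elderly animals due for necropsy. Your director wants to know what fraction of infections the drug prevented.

Most of us would blot brain and spleen for protease-resistant prion protein, PrP, and count the positives. After intravenous plasma, that could miss something like half of the neurologically ill mice. Some have deposits that only spinal cord staining reveals. Others have no detectable abnormal PrP, yet their tissue transmits disease. Even sprightly old survivors can have spinal deposits. If your drug merely changed the presentation, you would mistake that for prevention.

So examine each mouse for weak limbs and tail, and then dissect them all, controls included. Remove brain, brainstem and spleen, fixing one half and freezing the other. Here is the part that counts most: remove the full cord with its dorsal roots. Put neck, chest and lumbar levels into fixative, sparing just short intervening lengths for the freezer, as damage can be patchy.

Run your proteinase K blots, but also do PrP immunohistochemistry on everything you fixed. SAF-32 is a suitable antibody, once you have checked the pretreatment on known positive cord and old uninfected cord. On coded haematoxylin and eosin slides, score spongiosis and neuronal vacuoles in each brain region and cord level, letting the aged controls define normal.

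You then have four categories. Infected mice have resistant PrP or specific deposits somewhere, and you tabulate the cord-only and symptomless ones separately. Suspected mice have only unexplained neurological signs or above-threshold lesions. Mice free of all these have no infection detected, unless cord histology is missing, which makes them indeterminate. Investigate suspects for other diagnoses, using bioassay where needed. A negative amplification assay does not acquit them.

Efficacy equals one minus the ratio of drug to vehicle attack rates. Give your director three estimates with confidence intervals, counting blot positives, then every infection, then suspects too. We do not know that drugs shift the presentation, but a benefit that fades across those estimates would be your warning.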